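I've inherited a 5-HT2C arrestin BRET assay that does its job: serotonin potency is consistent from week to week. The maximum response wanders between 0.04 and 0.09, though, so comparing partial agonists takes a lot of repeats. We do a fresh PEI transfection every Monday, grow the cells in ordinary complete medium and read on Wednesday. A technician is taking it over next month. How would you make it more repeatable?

I'd replace the weekly transfection, since variable expression is the likeliest cause. Transfect one large batch, freeze single-use aliquots after 24 hours, and validate it against your current assay before the handover. A stable, ideally inducible, line is better if the assay will run for years.

Before making either, titrate receptor DNA down a hundredfold or more at fixed arrestin and pick the largest reproducible serotonin response. 5-HT2C is constitutively active, so excess receptor may pre-recruit arrestin, raising the baseline.

Also switch to dialysed serum, or go serum-free overnight before reading. Ordinary serum contains serotonin, which can desensitise the receptor and shrink your window.

Put a full serotonin curve on every plate and express partial agonists as a percentage of its maximum, which may cut your repeats straight away.

For the technician, fix the cell number, read time and temperature, and set acceptance limits for donor counts, acceptor fluorescence, basal BRET and serotonin response. Run two plates side by side before you hand over.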